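A hasty reader would diagnose a weak wall in a yeast mutant that bursts without osmotic support, succumbs to a wall-targeting drug and constantly signals wall stress. Yet trapped glycerol can produce all three signs, probably by raising pressure against a wall that is actually reinforced. Each test registers stress, whatever its source.

Software can be misjudged similarly. A network trained to unmix dyes on sums of pure-dye measurements can pass tests on further sums, then fail on real mixtures, probably because it relies on spectral details that they don't reproduce. Training and testing share an assumption. In both examples, the confirmation is open to the very fault it should catch.

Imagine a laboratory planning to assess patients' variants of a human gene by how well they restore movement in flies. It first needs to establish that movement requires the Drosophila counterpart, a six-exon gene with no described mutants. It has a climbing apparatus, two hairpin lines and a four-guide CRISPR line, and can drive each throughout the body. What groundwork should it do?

Poor climbing resembles wall stress in having many possible origins. RNAi and somatic CRISPR can even both immobilise flies whose null counterparts walk normally, probably through separate side effects. Checking one against the other leaves untested the assumption that a feeble fly reflects loss of the target. The laboratory might build its whole assay on a defect that no version of the human gene could repair.

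The groundwork is to remove the gene through the germline. Obtain two independent, sequenced deletions that eliminate essential coding sequence and shift the frame, combine them, and test climbing at the temperature used for knockdown. If these flies are impaired, ideally with rescue by the fly gene, the requirement stands. If they climb normally, introduce each reagent into both null and wild-type flies. Nulls that have compensated for the loss should be spared, while impairment with no functional gene left to silence identifies an artifact.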